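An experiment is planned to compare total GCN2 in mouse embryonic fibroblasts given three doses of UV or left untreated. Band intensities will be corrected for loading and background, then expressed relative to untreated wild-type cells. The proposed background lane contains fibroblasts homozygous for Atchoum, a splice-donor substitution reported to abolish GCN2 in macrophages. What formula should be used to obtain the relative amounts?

The usual calculation subtracts the mutant lane as pure background, but Atchoum fibroblasts give a total GCN2 band both before and after UV. The damaged donor probably permits some productive splicing, although the algebra requires only that the protein is present.

Write each intensity, within the linear range, as background b plus a GCN2 contribution. A test lane reads b + x, untreated wild type reads b + w, and Atchoum reads b + m. The usual ratio becomes (x − m)/(w − m), which generally differs from the desired x/w unless m is zero.

Many splice mutants do make m effectively zero, but a macrophage blank cannot establish its value in fibroblasts. For an untested allele, find out by blotting treated and untreated cells for total protein beside wild-type dilutions and a validated null, using an epitope outside any skipped exons.

For GCN2, exon 12 deletion fibroblasts show no protein and therefore supply b alone. Put them in the background lane and calculate (test − deletion)/(untreated wild type − deletion).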